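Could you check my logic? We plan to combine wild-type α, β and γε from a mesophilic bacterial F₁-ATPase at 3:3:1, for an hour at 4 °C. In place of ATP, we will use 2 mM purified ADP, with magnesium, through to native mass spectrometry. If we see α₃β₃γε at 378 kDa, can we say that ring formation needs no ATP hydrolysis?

You are swapping a component to remove one function, and such swaps can break a second that shares its machinery. A hydrolysis mutant of yeast's origin recognition complex, for example, can also bind DNA poorly, making hydrolysis seem too important.

In F₁, analogues can differ in just this way: AMP-PNP may leave the ring without its third αβ pair, falsely implying a need for hydrolysis. Labs report mixed results, so that endpoint needs checking wherever it appears.

But this error needs a defect to misattribute. ADP can support complete rings, and your supposed spectrum would itself show all three pairs assembled with no ATP to split. Run it as planned, and if that peak appears, conclude that ring formation needs no ATP hydrolysis.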